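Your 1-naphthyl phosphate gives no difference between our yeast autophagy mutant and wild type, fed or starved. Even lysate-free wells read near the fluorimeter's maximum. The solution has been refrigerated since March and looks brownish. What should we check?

Your substrate has most likely hydrolyzed. Free 1-naphthol is the fluorescent product and browns as it oxidizes, which would explain both the color and the saturated blanks. These readings can't tell you anything about the mutant yet.

Discard the solution and make fresh 55 mM 1-naphthyl phosphate in assay buffer (250 mM Tris pH 9, 10 mM magnesium sulfate, 10 µM zinc sulfate). Use it at about 5 mM final, and keep single-use aliquots dark at -20 °C.

Before using more lysate, compare buffer alone, old substrate and fresh substrate, all with glycine stop solution at pH 11, at 345 nm excitation and 472 nm emission. If only the old substrate is bright, you have your answer. If fresh substrate is also far above buffer, replace the powder, especially if it is discolored. If buffer alone reads high, lower the gain and try fresh buffers in a clean black plate.

Then repeat with wild type and mutant, fed and after four hours of nitrogen starvation, setting the gain on starved wild type. That sample should rise severalfold, while an atg1 deletion stays flat. If blanks are low but all lysates remain high, confirm that the strains carry Pho8Δ60 and lack full-length PHO8. A GFP-Atg8 cleavage blot makes a good independent fallback.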